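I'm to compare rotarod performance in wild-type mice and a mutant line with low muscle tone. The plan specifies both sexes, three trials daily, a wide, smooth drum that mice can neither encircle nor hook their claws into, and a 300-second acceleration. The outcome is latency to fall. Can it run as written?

I'm comparing one score across groups that differ in a side trait, which misleads if that trait earns points of its own. Searches for excitatory synapses suffer this when a score also rewards one neuron predicting another's silence.

On a rotarod, the extra points come from clinging through passive rotations. Poor clingers then look uncoordinated by fall time, while stopping at the first rotation hides their deficit. That would call for both times and a rotation count.

But riding round requires hanging underneath, and this drum offers no hold. A mouse that stops keeping pace drops, so the two endpoints coincide and there is no second phase to separate. I'll run the plan as written and analyse latency to fall.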